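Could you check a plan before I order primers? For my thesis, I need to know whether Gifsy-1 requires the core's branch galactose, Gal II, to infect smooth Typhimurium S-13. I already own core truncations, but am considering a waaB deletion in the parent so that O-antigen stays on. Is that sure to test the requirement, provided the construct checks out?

Yes, for this sugar, phage and strain. Your truncations would mislead you because they also lose O-antigen, which opens an OmpC route and gives nearly normal plaquing without Gal II.

Make the deletion, confirm the O-antigen ladder on a silver-stained gel, and supply waaB from a plasmid. Plate both strains beside the parent and a complete-core rough control. Measure adsorption whether or not plaques appear, and judge OmpC by a smooth-background knockout. When the waaB mutant resists and the plasmid restores infection, conclude that smooth cells require Gal II.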